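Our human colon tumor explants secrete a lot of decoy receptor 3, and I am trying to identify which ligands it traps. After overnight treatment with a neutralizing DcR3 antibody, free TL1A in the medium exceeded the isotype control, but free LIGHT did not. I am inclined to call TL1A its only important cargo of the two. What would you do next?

Find out whether your antibody can remove LIGHT that DcR3 has already caught. Ligands with overlapping footprints can respond differently to one antibody, so TL1A cannot vouch for LIGHT.

Bind each ligand to DcR3-coated wells first. Follow with antibody at your culture dose, or isotype, for about six hours at constant ligand concentration. Wash and measure retained ligand. After background subtraction, displacement equals 1 − (antibody signal / isotype signal).

Should LIGHT resist, your explant result leaves its sequestration open. Knock down DcR3 or assay its LIGHT complexes before dismissing it.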